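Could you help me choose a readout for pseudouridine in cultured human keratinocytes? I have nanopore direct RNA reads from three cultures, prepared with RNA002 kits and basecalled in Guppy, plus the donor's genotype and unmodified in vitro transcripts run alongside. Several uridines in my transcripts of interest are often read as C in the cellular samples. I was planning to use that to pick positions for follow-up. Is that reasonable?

Compare each position's U-to-C fraction with the same position in your unmodified transcripts, and follow up those with a clear, repeatable excess. Remove donor variants and poorly mapped reads first. Relying on this miscall goes wrong with RNA004, where it largely disappears and background-corrected Dorado occupancy should be used. Your kits were RNA002, so the signal applies and your plan is sound. Labs have had mixed results across sequence contexts, so check your favourite sites with matched modified and unmodified oligos before drawing firm conclusions.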